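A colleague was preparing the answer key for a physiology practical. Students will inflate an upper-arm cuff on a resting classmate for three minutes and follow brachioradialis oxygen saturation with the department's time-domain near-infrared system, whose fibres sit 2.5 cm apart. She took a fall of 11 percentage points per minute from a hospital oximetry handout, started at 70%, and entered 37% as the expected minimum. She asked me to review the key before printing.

That key would make good recordings look like cuff failures. Desaturation rates depend strongly on the instrument, and 11 points per minute is plausible for a clinical continuous-wave oximeter. Time-domain systems need not fall faster for sensing deeper, or match an oxygen-consumption calculation. For lean forearms on this setup, start from about 4 points per minute. The minimum is baseline minus rate times duration, so 70 − 4 × 3 gives about 58% if the slope holds. The evidence behind that rate is narrow, so record a few arms before printing, confirming that the finger pulse disappears.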